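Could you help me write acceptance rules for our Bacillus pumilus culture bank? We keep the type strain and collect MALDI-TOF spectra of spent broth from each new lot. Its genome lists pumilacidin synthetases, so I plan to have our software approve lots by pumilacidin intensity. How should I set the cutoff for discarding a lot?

That rule could discard perfectly good lots, because this type strain can lack detectable pumilacidin despite having the genes. Before setting any cutoff, authenticate your master stock by protein fingerprinting and profile it beside a proven producer across media and harvest times.

Include cell-surface extracts, where pumilacidin mostly stays. Spent broth commonly yields bacillibactin, which several species share. Build your rules from peaks that your own stock reproducibly gives, perhaps surface plantazolicin near m/z 1336.5. If pumilacidin appears only in the control, drop it from the specification.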